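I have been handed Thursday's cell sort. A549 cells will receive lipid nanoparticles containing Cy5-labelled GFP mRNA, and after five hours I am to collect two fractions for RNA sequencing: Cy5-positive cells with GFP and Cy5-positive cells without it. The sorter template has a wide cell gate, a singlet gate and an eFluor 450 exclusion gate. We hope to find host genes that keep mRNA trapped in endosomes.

My GFP-negative tube could fill with dying cells. These particles can produce damaged cells with low forward scatter, ordinary uptake and almost no expression, and eFluor 450 may miss about half. That gap is known only from HeLa, so I will check ours. Before sorting, I will back-gate Cy5-positive, GFP-negative events onto scatter and stain an unfixed, treated aliquot with propidium iodide and Annexin V, which catch essentially all such cells. Both fractions must come from the main, stain-negative population, or I could mistake cell-death transcripts for barriers to escape.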